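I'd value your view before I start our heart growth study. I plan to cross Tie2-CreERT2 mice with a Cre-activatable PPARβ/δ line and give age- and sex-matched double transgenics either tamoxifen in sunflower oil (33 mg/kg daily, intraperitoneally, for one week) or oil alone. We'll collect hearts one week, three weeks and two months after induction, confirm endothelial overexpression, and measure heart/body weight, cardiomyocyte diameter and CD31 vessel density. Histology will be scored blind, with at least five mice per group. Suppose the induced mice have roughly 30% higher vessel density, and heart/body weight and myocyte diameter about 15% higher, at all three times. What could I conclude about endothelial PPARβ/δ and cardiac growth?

The induced mice differ from the oil controls in tamoxifen exposure and Cre activity as well as PPARβ/δ expression, so the question is whether either could produce this pattern. Tamoxifen can reduce weight gain, and a body weight about 13% lower would raise heart/body weight by 15% without any cardiac growth. It would not thereby widen myocytes, however, and a 15% increase in diameter means roughly 30% more cross-sectional area. The effects of this moderate, one-week course should also fade, whereas the supposed difference is undiminished at two months. Absolute heart weight and tibia length would readily expose a denominator effect.

Activated Cre can be toxic, but the familiar cardiac toxicity arises when it is strongly expressed in cardiomyocytes. Here it is directed to endothelium, where toxicity would be expected to impair proliferation and vessel growth. A sustained 30% increase in vessel density runs the other way. Larger myocytes would also tend to spread capillaries apart, so tissue geometry does not explain the gain. Neither tamoxifen nor Cre is therefore a likely source of the combined result, although a tamoxifen-treated, Cre-only group is worth including because it tests both directly.

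With overexpression confirmed, the reasonable conclusion would be that raising endothelial PPARβ/δ increases cardiac vessel density and produces myocyte hypertrophy and cardiac enlargement, established by one week and maintained for two months without further progression. This would support an influence of endothelium on myocyte growth. It would not show that the extra vessels themselves cause the growth, since paracrine signals or altered haemodynamic load could mediate it, or that endogenous PPARβ/δ is required for normal growth. Blood pressure, echocardiography and fibrosis staining would help establish the route and whether the enlargement is adaptive or harmful.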